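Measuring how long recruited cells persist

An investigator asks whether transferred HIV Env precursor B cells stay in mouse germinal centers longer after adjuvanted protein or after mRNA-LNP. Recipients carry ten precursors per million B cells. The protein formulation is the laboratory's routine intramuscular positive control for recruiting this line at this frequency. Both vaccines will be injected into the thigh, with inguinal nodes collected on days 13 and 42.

A shared route gives a false negative when one formulation primes poorly by that route, as soluble apex trimer in Sigma adjuvant can in muscle. That case calls for intraperitoneal injection and a spleen readout. This protein, however, already recruits the same rare cells intramuscularly, so proceed as planned. Inject both vaccines into the thigh, and measure antigen-specific donor cells as a percentage of germinal center B cells on both days. Compare how each response changes over time. Changing the protein's route would only add a confounder.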